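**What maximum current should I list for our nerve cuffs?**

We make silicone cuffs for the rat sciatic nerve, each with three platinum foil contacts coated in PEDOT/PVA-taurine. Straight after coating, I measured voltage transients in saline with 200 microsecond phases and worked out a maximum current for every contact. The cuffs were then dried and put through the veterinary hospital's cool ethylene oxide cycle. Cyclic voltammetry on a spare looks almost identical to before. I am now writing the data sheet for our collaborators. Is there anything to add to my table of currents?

**Accepted answer**

That table needs new measurements, because its currents are probably too high now. This coating tends to lose charge injection capability through drying and ethylene oxide, despite the mild temperature and covalently bound dopant. Putting it on a cuff gives you no reason to expect otherwise. Voltammetry is too slow to tell you what happens within 200 microseconds, and can look fine while pulse performance has slipped.

Give several sterilised, aerated cuffs a day in buffered saline, with no bubbles trapped over the contacts. Repeat your charge-balanced biphasic test in the same setup. Take the instantaneous access step off the voltage at the end of the cathodic phase, and turn up the current until what is left hits −0.6 V against Ag/AgCl. List that current as the saline maximum. Multiply it by 200 microseconds and divide by the exposed geometric area to get the charge injection limit.

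Don't just knock off a guessed percentage. The evidence is limited, and your own after-to-before ratios will show the loss for each cuff. Ask your collaborators to recheck polarisation on the nerve, too.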